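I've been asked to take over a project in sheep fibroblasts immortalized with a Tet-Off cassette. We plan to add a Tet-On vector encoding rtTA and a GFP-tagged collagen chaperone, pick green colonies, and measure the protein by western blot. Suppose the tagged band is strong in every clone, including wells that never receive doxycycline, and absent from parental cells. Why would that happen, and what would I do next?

Expression without added doxycycline is known in a human granulosa line immortalized with Tet-Off, so our sheep cells might share the problem. My main suspect is tTA left from immortalization, which binds the same operators as rtTA but needs no drug. Picking green colonies could also favor leaky integrants, and that blot wouldn't separate the two.

I'd transfect parental cells with a Tet reporter lacking rtTA, plus a constitutive marker. Then I'd grow them for 48 hours in medium with tetracycline-free serum, with and without about 1 μg/mL doxycycline. Strong signal that the drug suppresses indicates tTA. Unsuppressed signal suggests leak, while little signal in either well, despite good transfection, argues against tTA.

Whatever the cause, my untreated wells wouldn't be off controls. If continuous expression suits us, I'll compare each expressing clone with a GFP-only line made under the same selection. If we need timed onset, I'll first try a tTA-free host or a cumate switch, and screen for tighter clones only if the reporter shows no tTA activity.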